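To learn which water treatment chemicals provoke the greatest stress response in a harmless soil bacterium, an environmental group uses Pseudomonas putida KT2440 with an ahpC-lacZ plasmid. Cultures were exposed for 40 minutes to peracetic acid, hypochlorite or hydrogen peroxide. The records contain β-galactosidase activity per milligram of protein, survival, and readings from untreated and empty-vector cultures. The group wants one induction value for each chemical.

Consider where the measured enzyme comes from. Let P be the enzyme present before dosing and N the amount an untreated culture adds during exposure. Suppose a chemical raises the transcript F-fold, changes translation by a factor q and leaves a fraction s of the enzyme active. Neglecting growth, the activity ratio is approximately

R = s(P + qFN)/(P + N).

We want F, but R also depends on s and q, which each oxidant can depress differently. Ranking by R can therefore reverse the true order. Survival, untreated cultures and empty vectors supply neither term, and inactive enzyme still counts as protein. Even without damage, P pulls R toward one. The procedure follows from these unknowns.

1. **Probe s.** Incubate extract from untreated, LacZ-producing cells with each dose or its solvent for 40 minutes, alongside oxidant-only blanks. Reducing agents would consume oxidant, so add them only at the assay. Retention equals treated activity over solvent activity.
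2. **Probe s and q inside cells.** Expose a constitutive fusion in the same way. Because its promoter might respond too, measure lacZ mRNA as well as activity. Less activity per transcript indicates interference.
3. **Decide whether R is usable.** Both probes must show no loss beyond replicate variation. Otherwise, reduce the dose and repeat them, or compare every chemical by transcript. Few data establish safe doses in advance.
4. **Measure F directly.** Collect RNA and extract together from at least three independent cultures. Quantify lacZ, ahpC and 16S rRNA by RT-qPCR, verifying that 16S holds steady. Reactions without reverse transcriptase reveal plasmid DNA.
5. **Calculate both ratios.** Define ΔCt = Ct(target) − Ct(16S). When product doubles each cycle, F = 2^(ΔCt untreated − ΔCt treated). R is treated over untreated specific activity, after subtracting background.
6. **Report both, and let F settle disagreements.** Dividing R by retention does not recover F, since exposure in extract differs from that in cells, and q and P remain unknown.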